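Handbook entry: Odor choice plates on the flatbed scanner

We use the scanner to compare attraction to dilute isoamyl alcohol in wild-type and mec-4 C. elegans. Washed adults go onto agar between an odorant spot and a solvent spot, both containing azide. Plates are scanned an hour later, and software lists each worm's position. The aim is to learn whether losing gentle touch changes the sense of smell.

Scanned positions depend on when worms started moving. Washed mec-4 worms clump for about 15 minutes, missing the freshest gradient, and masking the origin cannot restore that exposure.

1. Leave both strains on plain agar for 15 minutes so they start together. This timing comes from experience with one allele, so confirm dispersal.
2. Spot odorant and solvent.
3. Add azide to both spots 5 minutes later. Applied at plating, it could trap wanderers.
4. Scan after a fixed interval exceeding 2 hours, letting slow worms arrive.
5. Calculate (odor − control)/(odor + control) from trapped worms, since including stragglers pulls scores toward zero.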